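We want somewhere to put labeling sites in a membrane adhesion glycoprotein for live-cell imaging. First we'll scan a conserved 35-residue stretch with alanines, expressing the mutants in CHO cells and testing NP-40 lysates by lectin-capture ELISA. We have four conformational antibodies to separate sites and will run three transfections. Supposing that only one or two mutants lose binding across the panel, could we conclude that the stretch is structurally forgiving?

You would be testing the molecule in one condition and relying on it in another. Whenever a sample is processed before its structure is probed, the number of defects you see may depend on the processing as well as on the molecule.

Your test uses protein dissolved in detergent and selected by a lectin, whereas your imaging needs protein in a membrane. A stretch that seems almost untouched by mutation in lysate ELISA can show widespread apparent misfolding when stained in cells. This rests on limited evidence and has no established cause, so you can't multiply your count by some correction factor. But your supposed result could come from either a forgiving stretch or a delicate one, and in the second case you would build your imaging constructs in a bad place.

You could conclude only that most mutants retained antibody binding after solubilization and lectin capture. Fold tolerance stays open until you have confirmed it on membrane-associated protein.

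To do that, put all 35 through flow cytometry as fixed, permeabilized cells, with the same four antibodies. Work in the linear range in both assays, and use a tag or linear epitope to exclude mutants expressed below about 40% of wild type. Flag those with all four antibodies under 50% after mock subtraction. Your three transfections will help separate real disagreements from wobble around the cutoff, and real ones should be checked against surface delivery. Choose trial labeling sites from positions that keep their binding in both formats.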